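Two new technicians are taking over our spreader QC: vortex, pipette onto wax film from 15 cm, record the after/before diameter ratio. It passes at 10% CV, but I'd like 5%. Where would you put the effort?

I'd put most of the effort into making and releasing the drop consistently, since that's where two people are likeliest to differ. Clamp the pipette vertically with the tip at 15 cm, use one tip type, and dispense slowly until the drop falls under its own weight. Vortexing foams spreader solutions, so standardise it at about five seconds with a two-minute rest, then reverse pipette from below any foam. A trapped bubble inflates the before diameter without adding liquid and can lower the ratio, so check the before images, and log and repeat any bubbly drops.

Next, fix the reading time, because the drop can keep spreading after it lands. Photograph it from overhead with a scale at your usual interval, or 30 seconds if none is specified, and calculate diameter from area. Use fresh, unstretched film on a level plate, and keep fingers off it.

Before changing anything, have each technician run ten drops from one batch, then measure both sets of images. Disagreement on the same image points to measurement, which a shared macro should fix. Scatter in the before diameter points to dispensing or bubbles, while steady before diameters with scattered after diameters suggest timing or film. If bubbles persist, weigh a batch of drops to get the liquid volume per drop, V, and try (6V/π)^(1/3) as the before diameter. Repeat on three days after the changes, and check that the mean still fits your limits.

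If single drops stall at 7 to 8%, averaging three should bring the CV of the reported result below 5%, provided the scatter is random and your specification allows averaging.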